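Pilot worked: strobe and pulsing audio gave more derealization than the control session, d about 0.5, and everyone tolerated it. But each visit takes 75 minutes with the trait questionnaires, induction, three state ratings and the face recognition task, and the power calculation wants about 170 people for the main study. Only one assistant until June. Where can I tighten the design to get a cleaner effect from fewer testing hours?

Go within-subject, since 170 looks like a two-group calculation. If ratings correlate 0.5 across conditions, about 44 people give 90% power for d = 0.5. I'd recruit 60, since pilots often overestimate.

- Counterbalance two visits a week apart to limit carryover, with different face sets.
- Move trait questionnaires and screening, including photosensitivity, online.
- Keep two state ratings, at baseline (your covariate) and straight after induction.
- Run the faces immediately, because derealization fades within minutes.
- Automate instructions and stagger two stations if you have separate rooms.
- If your control is a calm video in dim light, check whether its pilot ratings rose. Passive viewing can itself cause derealization and shrink your effect, so try factual reading if they did.

At 40 minutes a visit, that's 80 hours instead of about 210. If face recognition is your main outcome, power for that, or drop it if it's exploratory. If 170 already assumes a crossover, recheck the effect size entered.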